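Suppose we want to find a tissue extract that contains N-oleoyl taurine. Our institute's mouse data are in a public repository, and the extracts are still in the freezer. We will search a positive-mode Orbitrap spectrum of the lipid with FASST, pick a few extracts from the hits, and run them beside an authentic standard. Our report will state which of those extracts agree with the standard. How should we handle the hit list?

A list like this arises when the tool compares our query with deposited spectra and returns those that it scores as similar. For acyl amides in positive-mode Orbitrap searches, most of those hits won't reach a cosine of 0.7 against the raw spectra. That matters when somebody counts them, perhaps to claim that one organ has more matches than another. Such a count needs checking on raw spectra first.

Now look at what our claim will rest on. The list only tells us which tubes to thaw. The identification comes from a fresh measurement against the standard, and no search score or hit count enters the conclusion. A poor lead costs us an injection, and a hit with a low raw cosine isn't necessarily a poor lead anyway.

We also aren't claiming that the lipid is absent from the tubes we leave in the freezer. So we take the list as it comes, choose our extracts, and run them and the standard under identical conditions.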